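A hasty reader of respiration traces would say that fat cells adapted to 31°C gain no capacity. At the customary 37°C, their maximum can match that of controls, yet it is higher when both are measured at 31°C. The reason is unknown. The general point is that a standard condition can handicap one of two differently prepared samples.

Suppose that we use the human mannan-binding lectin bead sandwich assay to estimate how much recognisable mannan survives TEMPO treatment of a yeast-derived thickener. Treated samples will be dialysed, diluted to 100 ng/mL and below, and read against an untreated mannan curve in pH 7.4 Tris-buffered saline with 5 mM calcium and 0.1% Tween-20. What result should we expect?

Sample and standard differ in preparation but share one assay condition. Whenever treatment changes what a material needs, such a measurement mixes real loss with unmet need. The treated mannan stands where the adapted cells stood, with calcium in place of temperature. Expect low apparent survival, some of which would be wrongly blamed on irreversible damage.

Specifically, 5 mM calcium can shortchange carboxylated mannan relative to native mannan, despite far exceeding its carboxylate content. Levels of 30 mM and above restore part of its signal. Unlike the cells' advantage, however, no hidden superiority should be expected. There is no established correction factor, so measure the dependence.

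1. Prepare buffers with 5, 30 and 100 mM calcium, and use each from capture through detection.
2. Titrate sample and standard in each, with blanks. Take native mannan well below 3 ng/mL, where it can saturate.
3. Calculate the treated-to-native concentration ratio at equal unsaturated signal.
4. Find where the ratio levels off, adding calcium levels if necessary, and report only that remaining gap as loss that calcium cannot reverse.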